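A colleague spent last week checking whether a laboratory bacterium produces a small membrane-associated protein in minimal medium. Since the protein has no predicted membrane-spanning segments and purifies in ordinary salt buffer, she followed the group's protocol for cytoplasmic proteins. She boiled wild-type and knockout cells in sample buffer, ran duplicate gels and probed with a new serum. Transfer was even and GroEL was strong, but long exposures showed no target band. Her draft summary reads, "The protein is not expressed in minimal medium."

The conclusion is premature, because every sample was boiled. Her choice of protocol assumes that heat troubles only proteins with several transmembrane helices. However, a globular protein that associates with membranes can also become undetectable after boiling, despite purifying without detergent. Duplicate gels would repeat that loss, and strong GroEL says nothing about how the target responds to heat. The evidence is too limited to predict which proteins are affected, so she needs a direct comparison.

She should grow both strains again in minimal medium and lyse them by sonication on ice with protease inhibitors. Merely skipping the heat block with whole cells could leave lysis incomplete and proteases active. After mixing in reducing Laemmli buffer, she should divide each lysate, leaving one tube at room temperature for 10–15 minutes and placing the other at 95 °C for 5 minutes. A third tube at 37 °C for 10 minutes is optional, and all these settings are starting points. Equal amounts should go promptly onto one gel, next to purified protein that has received the same treatments.

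The knockout determines whether any resulting band is real. Position is a weaker guide, as unheated protein may migrate unexpectedly. If a wild-type-specific band emerges only without heating, however faintly, the protein is expressed and the original result was a false negative. She should adopt the condition with the best specific signal, and has no reason to abandon boiling if it performs equally well.

If the paired lanes are all empty, her next sample should be an unboiled membrane fraction. She should also add decreasing amounts of purified protein to unboiled knockout lysate to learn how little the serum can detect. If the native protein still does not show, the summary should say that it was "not detected in minimal medium," and give that limit and the treatments tried.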